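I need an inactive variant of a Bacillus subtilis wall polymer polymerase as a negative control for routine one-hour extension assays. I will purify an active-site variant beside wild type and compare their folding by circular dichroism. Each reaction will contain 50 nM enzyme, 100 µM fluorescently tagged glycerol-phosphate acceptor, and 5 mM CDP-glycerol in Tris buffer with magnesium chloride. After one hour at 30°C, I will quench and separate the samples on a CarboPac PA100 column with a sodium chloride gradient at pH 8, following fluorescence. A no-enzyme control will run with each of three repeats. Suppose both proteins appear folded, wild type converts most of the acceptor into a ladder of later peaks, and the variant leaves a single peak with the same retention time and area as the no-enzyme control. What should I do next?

Could an extended acceptor be hiding inside the variant's single peak? A bulky fluorescent tag can stick to the resin and contribute to retention, which might blur small differences in chain length. But each added glycerol phosphate brings another negative charge at pH 8, and wild type shows that this column separates the tagged products into a ladder. That makes an unresolved product unlikely. The same ladder shows that the tag does not prevent the enzyme from using the acceptor.

Very long polymer might stay on the column, or product might be lost during quenching, leaving nothing later in the trace. Either would remove fluorescence from the starting peak, and its area matches the no-enzyme control. With acceptor in two-thousandfold excess over enzyme, a single turnover per enzyme would go unnoticed, so I cannot claim that activity is strictly zero. Wild type, however, must turn over at least a thousand times per enzyme to convert most of that acceptor, and the contrast is ample for my purpose.

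The reaction mixture gives me little reason for doubt. Tris has hydroxyl groups and binds some metals, but it binds magnesium weakly, and wild type works well in the same buffer with the same donor. The variant might still hydrolyse CDP-glycerol, which fluorescence would not reveal. That would matter in an assay of CMP release, whereas mine measures extension of the acceptor.

Circular dichroism argues against gross unfolding, although it cannot exclude a local rearrangement or a loss of substrate binding. I would need to distinguish those to assign the residue a catalytic role. A negative control only needs to be a comparable protein preparation that gives no extension under the conditions in which I use it, and three repeats have shown that directly.

I will adopt the variant as the negative control and start the routine assays. I am confident in it at 50 nM for one hour, and will describe it as having no detectable extension activity under those conditions.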